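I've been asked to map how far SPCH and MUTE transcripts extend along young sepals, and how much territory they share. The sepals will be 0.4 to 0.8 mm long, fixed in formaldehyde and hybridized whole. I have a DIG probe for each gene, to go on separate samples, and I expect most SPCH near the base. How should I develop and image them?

"How far" means that my answer is set by the last positive cell, which may well sit alone. A readout can show a crowd clearly and still lose the stragglers, so the edge gets drawn where the crowd thins. Here the crowd would be basal SPCH cells. If I lose those farther up, I could report separate territories for genes that really overlap.

In leaf primordia, NBT/BCIP staining can do just that, missing scattered apical SPCH cells and shrinking the overlap with MUTE, probably because it's less sensitive. For sepals this is only a suspicion, which colour-stained siblings would let me test.

For the map itself I'll use tyramide fluorescence, even with one probe per sample. After quenching with hydrogen peroxide and blocking, I'll apply mouse anti-DIG, peroxidase-conjugated anti-mouse and Alexa Fluor 488 tyramide, titrated to keep sense controls blank. The sepals then get two days in 1% Calcofluor White in ClearSee. I'll collect confocal stacks right to the tip, and put each boundary at the last epidermal cell containing clustered dots.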